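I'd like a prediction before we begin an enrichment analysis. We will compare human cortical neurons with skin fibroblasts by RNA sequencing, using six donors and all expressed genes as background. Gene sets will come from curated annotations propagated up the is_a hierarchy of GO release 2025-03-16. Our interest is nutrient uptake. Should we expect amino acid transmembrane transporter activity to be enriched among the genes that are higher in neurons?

Your test will see a set's members, while you will interpret its name, and the members are rolled up automatically from smaller categories. If one of those sits under the wrong heading, anything that happens to its genes gets credited to a function that they lack. This matters most when the misplaced genes move together in the comparison being made.

Yours should. In that release, glutamate-gated ion channels (GO:0004970) sit beneath amino acid transporters (GO:0015171), even though glutamate merely opens them to inorganic ions. Humans have 18 ionotropic glutamate receptor genes, and many are far more strongly expressed in neurons than in fibroblasts. They will push the set towards enrichment. I can't say whether it will reach significance, since real transporters differ too, but you could mistake synaptic signalling for greater nutrient uptake.

The annotations are correct and the is_a link is wrong, so tighter evidence codes won't fix this. Before testing, read the definitions of the contributing descendants and keep those in which an amino acid crosses the membrane. Exclude GO:0004970 and everything below it. Rebuild the set from direct annotations, because the propagated file already contains the error, and keep genes with independent support for transport. Run the enrichment on that set, and check that the genes driving any signal really are transporters.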